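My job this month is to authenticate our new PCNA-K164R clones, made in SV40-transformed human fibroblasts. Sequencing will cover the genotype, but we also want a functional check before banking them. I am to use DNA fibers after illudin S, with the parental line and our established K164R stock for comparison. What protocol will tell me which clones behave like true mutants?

I should leave 3 h in drug-free medium between illudin S washout and IdU. In at least one fibroblast line of this kind, K164R tracks labeled immediately are only a little shortened. Labeled 3 h later, they are significantly shorter than the pre-drug CldU tracks, while wild type has no significant shortening. With the standard immediate pulse, I could throw away correct clones for looking parental.

Each culture will get CldU at 25 µM for 30 min, illudin S at 50 ng/ml or vehicle for 1 h, the 3 h rest, and IdU at 250 µM for 30 min. I must remember at the microscope that forks have had 4 h without label, so I cannot demand adjoining colors.

I do not know that 3 h is ideal, but the established stock will tell me whether each run can detect the defect. If that stock fails to shorten, I will reject no clones from the run. I will bank the sequence-confirmed clones that show drug-dependent shortening at 3 h when the parent does not.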